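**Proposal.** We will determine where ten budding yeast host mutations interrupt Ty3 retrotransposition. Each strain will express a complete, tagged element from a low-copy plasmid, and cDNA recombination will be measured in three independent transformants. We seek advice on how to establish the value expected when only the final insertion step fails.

**Review.** You will have to model a single failure with a mutation, and mutations often break more than intended, magnifying that failure's apparent effect. One E. coli library knockout removes both an activator and the start of the neighbouring gene it controls, making dependence on the activator look total.

Eliminating Ty3 integrase would similarly take cDNA production with it. Your expected value would be too low, and partial early blocks could be reported as insertion defects.

Your strains encode integrase, so the standard should keep it. Even in Tf1, which makes cDNA without integrase, catalytically dead protein yields about half again as much recombination as a frameshift. That ratio may not hold for Ty3. Budget for several active-site alleles, check that they abolish insertion while preserving protein and cDNA, and use their measured average.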